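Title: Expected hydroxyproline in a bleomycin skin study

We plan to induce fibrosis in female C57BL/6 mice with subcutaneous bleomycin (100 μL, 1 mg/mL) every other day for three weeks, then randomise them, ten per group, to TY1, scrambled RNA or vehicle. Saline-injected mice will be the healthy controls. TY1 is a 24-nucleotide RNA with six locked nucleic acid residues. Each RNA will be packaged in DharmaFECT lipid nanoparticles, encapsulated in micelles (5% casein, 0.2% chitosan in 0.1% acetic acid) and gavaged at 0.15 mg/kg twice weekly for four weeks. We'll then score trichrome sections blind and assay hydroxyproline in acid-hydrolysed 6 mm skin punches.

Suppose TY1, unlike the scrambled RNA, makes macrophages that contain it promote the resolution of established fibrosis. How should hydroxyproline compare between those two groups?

Hydroxyproline in a fixed-area punch measures collagen per area of skin, so it should fall if macrophages clear established matrix. Since activity inside macrophages is assumed, the main question is whether enough TY1 reaches them by mouth.

Naked RNA would fare badly in the gut, but this preparation has several protections. Locked residues slow nuclease attack, lipid complexing shields the RNA and aids cell entry, casein clots around its cargo in stomach acid, and chitosan promotes contact with the mucosa. A 20 g mouse receives 3 μg per dose, roughly 0.4 nmol or 2 × 10¹⁴ molecules. As a rough illustration, delivery of just 0.01% would supply a few thousand copies each to ten million cells. That does not establish the actual uptake, but it shows that very large losses can be tolerated. Little free RNA is likely to reach skin, although it need not do so, because phagocytes sample particles in the intestine and can influence distant inflammation through circulating signals and cells. Delivery could therefore limit the size of the response without abolishing it.

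A second concern is that bleomycin fibrosis partly regresses once injections stop. This would erase the comparison only if the scrambled group returned nearly to normal within four weeks. Deposited dermal collagen turns over slowly enough that some excess should remain, and the vehicle and saline groups will show how much.

Hydroxyproline per punch should therefore most likely be lower with TY1 than with scrambled RNA, moving towards the healthy value, while the scrambled group stays close to vehicle. The size of the reduction cannot be predicted from these details, and a null result would call for measuring macrophage uptake before rejecting the sequence's activity.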